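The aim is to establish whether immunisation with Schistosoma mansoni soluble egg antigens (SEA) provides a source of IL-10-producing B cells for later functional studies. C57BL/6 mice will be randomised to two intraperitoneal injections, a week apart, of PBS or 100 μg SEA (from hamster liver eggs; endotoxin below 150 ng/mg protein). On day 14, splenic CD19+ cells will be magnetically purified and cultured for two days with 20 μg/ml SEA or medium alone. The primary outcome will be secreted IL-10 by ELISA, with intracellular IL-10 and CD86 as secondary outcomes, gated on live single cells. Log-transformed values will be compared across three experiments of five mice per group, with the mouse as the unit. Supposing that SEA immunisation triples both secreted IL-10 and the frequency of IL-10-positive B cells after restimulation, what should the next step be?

The endotoxin limit deserves a calculation, because lipopolysaccharide can induce IL-10 in mouse B cells through TLR4. At under 150 ng/mg, each injection contains less than 15 ng, and the cultures contain less than 3 ng/ml. Strong B cell IL-10 responses are usually elicited with roughly 1 to 10 μg/ml, hundreds to thousands of times more. Cells from both groups also receive the same SEA in culture, so contamination would have to act through the injections. A few nanograms, last given a week before harvest, are very unlikely to leave splenic B cells with triple the response.

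A threefold rise in both secreted IL-10 and IL-10-positive B cells, consistent across the three experiments, will therefore be read as successful induction by SEA immunisation. The next step is to begin the functional studies using the same schedule and SEA batch. B cells from immunised and PBS-treated mice will be co-cultured with CD4 T cells to measure suppression and regulatory T cell induction, with IL-10 receptor blockade to establish how much depends on IL-10.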